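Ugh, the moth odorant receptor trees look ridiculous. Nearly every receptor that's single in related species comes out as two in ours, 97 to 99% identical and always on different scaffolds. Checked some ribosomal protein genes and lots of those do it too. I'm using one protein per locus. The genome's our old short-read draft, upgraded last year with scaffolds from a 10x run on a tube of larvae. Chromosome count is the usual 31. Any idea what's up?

My bet is that last year's upgrade put the same regions into the assembly twice. Supernova's megabubbles export writes out both haplotypes, and scaffolding with it can install alleles as separate loci even if the old draft was clean. Pooling larvae probably makes that worse. A 1 to 3% difference is plausible for moth alleles, and doubled ribosomal protein genes point to a problem well beyond the receptors. Whole-genome duplication is unlikely with 31 chromosomes.

I'd check in this order:

1. Find out which export and scaffolder were used, and trace where each copy came from. If pairs consist of one old scaffold and one 10x scaffold, the merge retained both versions. If both are 10x, suspect megabubbles, uncollapsed pooled haplotypes or inclusion of both pseudohaplotype outputs. If both are old, either the draft already had the problem or the scaffolder reused contigs.

2. Compare assembly size and BUSCO duplication for the old draft, the 10x assembly and the merged version. A jump from a few percent identifies the offending step. Check your protein set too, since genome mode can understate duplication.

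3. Map reads, ideally from one individual, and compare the pairs with genes that remain single. Redundant copies should each have about half the depth, whereas real duplicates should each have full depth. Include low-MAPQ reads, since these regions will multimap.

4. Align a few scaffold pairs with minimap2. Matching introns, flanks and neighbouring genes, together with half depth, would settle it.

For the fix, go back to the old draft, provided it's clean, and rescaffold with one pseudohap2 haplotype from one individual. Check its BUSCO duplication, depth and length against a k-mer estimate first, and purge any haplotigs. Re-exporting the pooled run may not be enough, so it needs the same checks. Without new sequencing, you can use the 10x reads only for scaffolding with ARCS, or run purge_dups or Redundans on the merged assembly, checking cutoffs by hand because pooled samples blur coverage peaks. Make sure BUSCO completeness holds, then redo or lift over the annotation.

To rescue the trees now, keep the more complete model from each confirmed redundant pair and record the other as a putative allele. Don't just cluster at 97% identity, because that would also erase real recent receptor duplicates, which usually sit in tandem on one scaffold.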